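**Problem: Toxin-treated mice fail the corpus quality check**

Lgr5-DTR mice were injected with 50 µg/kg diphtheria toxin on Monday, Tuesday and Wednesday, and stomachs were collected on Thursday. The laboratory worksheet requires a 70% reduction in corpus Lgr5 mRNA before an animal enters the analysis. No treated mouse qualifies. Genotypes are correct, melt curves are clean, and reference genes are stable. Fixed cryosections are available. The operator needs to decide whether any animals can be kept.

Replace the Lgr5 requirement with a count of chief cells stained for gastric intrinsic factor (GIF), and exclude no animals until it is done. On this schedule, Lgr5 may show no decrease at all despite almost complete ablation.

**Likely cause**

Lgr5 is a Wnt target gene. When chief cells die, the stroma produces more R-spondin 3 (Rspo3), which appears to induce Lgr5 in surviving gland and isthmus cells. Their transcripts can fully replace those lost. Switching to in situ hybridization will not help, since it detects these transcripts too.

**Procedure**

1. Use tissue taken about 24 hours after the final dose, as Thursday's was. Chief cell markers start returning by day three and can recover within a week.
2. Perform GIF immunofluorescence with GSII lectin and Ki67 costaining, processing treated and vehicle sections together.
3. Select vertically sectioned glands from equivalent corpus regions and count GIF+ cells in each. Tally GIF+GSII+ cells separately, because they may be transitional or regenerating.
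4. Calculate each mouse's depletion as 1 − (GIF+ cells per gland ÷ vehicle mean).
5. Pass animals with near-complete loss of basal GIF+ cells, provided the controls retain theirs. There is no validated threshold, so begin with 80–90% and refine it in a pilot.
6. Verify by histology that chief cells are absent, since lost staining does not prove death.
7. Look for supporting changes, namely more Ki67 in neighboring cells, lower Gif mRNA and higher Rspo3 mRNA.

**Interpretation**

Keep mice that meet these criteria even if their Lgr5 is unchanged. Suspect failed ablation when the GIF+ compartment remains intact.

Support for this Lgr5 behavior is slim, and experience across laboratories is mixed. Other schedules, organs, injuries or Rspo3-deficient animals may behave differently. Check your own system by following Lgr5 and GIF together over time.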